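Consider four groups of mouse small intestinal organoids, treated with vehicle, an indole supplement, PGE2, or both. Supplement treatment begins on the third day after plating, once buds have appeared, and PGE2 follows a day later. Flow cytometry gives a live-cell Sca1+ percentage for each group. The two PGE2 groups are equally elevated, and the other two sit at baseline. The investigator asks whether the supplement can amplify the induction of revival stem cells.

Build the four readings from their sources. For dosing at culture age t, let B be background, C the supplement's own effect, P the PGE2 effect, and I their interaction. The groups read B, B + C, B + P, and B + C + P + I. Therefore:

I(t) = (both − PGE2) − (supplement − vehicle).

Suppose the supplement preserves active YAP but cannot switch it on. As a simple model, write I(t) = kY(t), where k is enhancer strength and Y is the YAP activity already present. Y is high during roughly the first 72 hours and then falls. Late dosing can thus give I near zero even when k is large. P stays positive at either age, so a good PGE2 response cannot distinguish low k from low Y.

To learn about k, dose while Y is high. Add supplement on Day 1, refresh with or without 500 nM PGE2 on Day 2, and harvest on Day 3. The passaging background cancels between age-matched groups. Reproducibly positive I indicates enhancement.

This mechanism is inferred from melatonin alone. Check it with daily nuclear YAP staining and equal exposures starting on Days 1 and 3.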